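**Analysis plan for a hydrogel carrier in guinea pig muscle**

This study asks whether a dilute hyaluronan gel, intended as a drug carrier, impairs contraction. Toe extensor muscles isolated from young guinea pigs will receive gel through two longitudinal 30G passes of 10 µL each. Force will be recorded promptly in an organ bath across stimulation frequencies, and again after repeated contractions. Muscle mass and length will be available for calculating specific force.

The primary comparison will be gel versus saline, delivered along tracks of identical number, length and direction. Comparing gel with intact muscle would charge the material for the injury of delivering it. That injury greatly exceeds what needle area predicts, amounting to roughly 30% of maximal force in isolated rat EDL even without fluid.

For planning, saline force will be set at 0.7 times intact force. This factor is tentative and may not hold in guinea pigs, so a time-matched pilot of intact, needle-only and saline muscles will supply its replacement. The first two groups will establish the puncture cost, and the last two will establish the fluid cost, which is expected to be negligible. Intact muscles must reach our customary force, and a substantial fluid cost will prompt a review of solution and volume.

Damage will be assessed at 100–200 Hz because lower frequencies can conceal it. Force after repeated contractions will be divided by each muscle's post-injection baseline. Absolute specific force will accompany every fraction so that the overall weakness remains visible.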